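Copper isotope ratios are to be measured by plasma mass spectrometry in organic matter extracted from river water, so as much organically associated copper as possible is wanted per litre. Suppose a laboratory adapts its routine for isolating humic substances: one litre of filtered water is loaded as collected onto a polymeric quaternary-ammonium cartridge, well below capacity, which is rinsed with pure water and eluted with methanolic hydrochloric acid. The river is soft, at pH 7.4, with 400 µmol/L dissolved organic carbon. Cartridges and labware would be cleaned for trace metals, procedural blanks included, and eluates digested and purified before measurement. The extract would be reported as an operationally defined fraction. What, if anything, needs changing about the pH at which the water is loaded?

I need the loading pH to do two things: keep copper on its organic ligands and let those ligands stick. Humic isolation often involves acidifying to pH 2, but that serves hydrophobic sorbents by neutralising carboxyl groups. This cartridge is an anion exchanger with a permanent positive charge, and at pH 7.4 the carboxyls are already ionised. Acid would weaken retention and displace copper. Base would add little useful charge, while altering speciation and adding to the blank.

Could the sorbent itself strip copper? Quaternary nitrogen has no lone pair, so it cannot compete as a chelator. It pairs with carboxylates, but humic molecules have many, and trace copper occupies only a few strong sites. I expect the complexes to stay largely intact and negative.

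The cartridge also releases its counter-ion as it takes up river anions. That release is limited to the anion content of a soft water, far too little for chloride, say, to pull copper from strong ligands. Sulfate and bicarbonate compete for sites, but loading is well below capacity, and 400 µmol of carbon is only 4.8 mg, or roughly 50 µeq of charge.

Might inorganic copper be retained too? At this pH, the small inorganic pool should be mostly neutral carbonate and cationic species, with very little anionic dicarbonate. The pure water rinse supplies neither acid nor competing salt, so it should leave the organic complexes in place.

The methanolic acid will dissociate copper as it releases the organic matter, but by then the fraction has been selected and both go into the same digest. Strong chloride in methanol can favour anionic copper complexes that linger on the resin, but that depends on the eluent, and no loading pH would alter it. Purification deals with the matrix, and blanks track added copper. Neutral or cationic complexes may pass through, which the operational definition allows for.

I see nothing to gain from adjusting the pH. I would load the filtered water as collected, at pH 7.4.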